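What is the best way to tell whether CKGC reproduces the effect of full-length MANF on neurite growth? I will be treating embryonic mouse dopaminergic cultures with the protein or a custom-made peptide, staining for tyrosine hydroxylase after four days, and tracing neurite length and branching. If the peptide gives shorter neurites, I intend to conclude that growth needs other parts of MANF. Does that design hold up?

The usual route is to order the four residues and go straight to tracing, but short neurites can also mean sick neurons. A plain order generally comes with free ends, and uncapped CKGC is said to damage cells severely, at doses that haven't been specified. You could read toxicity as evidence about MANF's other regions.

Ask for the N-acetylated, C-amidated peptide and make sure the certificate agrees. That form, after dithiothreitol (DTT) pretreatment, shields a line of human T cells from Fas-triggered apoptosis at several hundred micromolar. Capped CKGC keeps your type of neuron alive at only 20–50 μM. Whether it also promotes neurite growth is what you will be finding out, so count survivors alongside your tracings.

Should you want to use an uncapped batch, test it alone first at 10–600 μM, with your intended preparation, medium, density and four-day exposure. Read ATP and dead-cell staining against vehicle matched for pH and any DTT, and set it aside if viability at your dose is below about 90% of vehicle.

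For the MANF comparison, use capped CKGC at 20–50 μM beside its capped serine control.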